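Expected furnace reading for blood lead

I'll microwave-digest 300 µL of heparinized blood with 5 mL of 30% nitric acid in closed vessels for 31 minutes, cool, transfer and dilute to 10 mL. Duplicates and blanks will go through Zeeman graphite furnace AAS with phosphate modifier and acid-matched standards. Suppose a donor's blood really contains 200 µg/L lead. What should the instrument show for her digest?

Let's first count the lead going in. We take 0.300 mL of blood at 200 ng/mL, which gives us 60 ng. That ends up in 10 mL, a 33.3-fold dilution, so full recovery would give 6.0 µg/L.

Could we leave much behind? Most blood lead is bound to proteins in red cells, but heparin lets us sample well-mixed whole blood, and hot nitric acid in this excess releases the metal even if some organic residue survives. Lead nitrate is soluble and is not volatile at digestion temperatures, the vessels are closed, and the acid keeps lead off the walls. To lose 10% in transfer, we would have to abandon about half a millilitre of digest, far more than a rinsed vessel retains.

Could the furnace hide it? Chloride can carry lead away before atomization, and strong acid can alter sensitivity. Here the blood salts are well diluted, excess nitric acid helps remove chloride, and phosphate stabilizes lead during pyrolysis. The standards share the acid effect, while Zeeman correction handles background absorption. We might see a residual bias of roughly several percent, but we have no reason to expect substantial suppression.

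We should also check that we haven't diluted the signal too far. A typical 20 µL injection contains 120 pg, giving very roughly 0.02 to 0.04 seconds of integrated absorbance, which is readily measurable with clean blanks.

So we expect the instrument to show about 6 µg/L for her digest after blank correction. Multiplying by 33.3 returns 200 µg/L, or 20 µg/dL, in the original blood.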